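Dear student,

A quick look at pyranine in a vesicle suspension suggests that this dye sheds its proton under light just as fast inside vesicles as in water. That reading is wrong, because dye outside dominates the signal. Remove it, and the trapped dye proves slower, probably because it associates with the lipid wall.

A radiochemist can be similarly reassured by a liquid sample showing excellent labelling of a peptide, while most of the product clings to the glass. Only measuring the emptied vial shows where it went. Both containers take part in the experiment, and the easy check looks at the wrong molecules. I thought of them when reading your plan.

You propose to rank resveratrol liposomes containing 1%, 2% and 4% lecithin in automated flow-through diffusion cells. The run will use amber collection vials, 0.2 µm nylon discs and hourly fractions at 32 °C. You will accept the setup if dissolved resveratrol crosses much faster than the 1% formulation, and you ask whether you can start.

Here too, the check omits the sample most likely to interact with the apparatus. Any extensive surface can hold material back through numerous slight attractions, leaving less in the liquid. Your disc is the vial, and your solution control resembles the outside dye, behaving well while saying little about the rest. Nylon makes lipid-rich quercetin vesicles look falsely slow, probably by associating with them. I can only suspect this for resveratrol, but your 4% formulation might earn undeserved credit for sustained release.

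Please replace the acceptance test first, because the disc itself could produce the gap you require. Put all three formulations and matched solution through nylon and PTFE of the same pore size, about six times each, making sure your medium wets the PTFE. Determine rates and lags over eight hours. Then cut up the discs, sonicate them in ethanol for 15 minutes and assay the extracts. If neither material interferes, their rate ratio should hold steady across compositions. Reject one that gives slower release together with longer lag and more retained drug.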